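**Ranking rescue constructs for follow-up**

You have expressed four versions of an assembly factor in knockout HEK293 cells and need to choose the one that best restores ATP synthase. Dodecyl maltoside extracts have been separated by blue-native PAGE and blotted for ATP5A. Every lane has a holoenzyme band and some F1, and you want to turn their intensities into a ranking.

Remeasure assembly by high-resolution clear-native PAGE before ranking. Coomassie G-250 can pull F1 off Fo, making a successful rescue look incomplete. The evidence is qualitative, but the loss may vary between samples and has no established correction. Swapping detergents leaves the dye present.

Omit Coomassie throughout, and supply charge with 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. Rank by holoenzyme signal divided by total lane ATP5A, treating close scores as ties. Run one extract both ways: F1 seen only with dye suggests an artefact.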